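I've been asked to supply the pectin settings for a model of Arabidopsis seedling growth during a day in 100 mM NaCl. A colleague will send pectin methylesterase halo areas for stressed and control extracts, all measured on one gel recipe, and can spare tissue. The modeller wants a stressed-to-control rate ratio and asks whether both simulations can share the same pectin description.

Dividing the activities will give me about one, but that ratio describes extractable enzyme. Entering it as the rate in the wall would build an untested assumption into every prediction. Sodium salt in the gel raises measured activity strongly, and soluble pectin from stressed seedlings shows stronger de-esterification signals.

I therefore need one control extract run on two gels, with water or 100 mM NaCl added, using matched buffer volumes and boiled blanks.

More important for the model is the pectin itself. I'll give 2–3 mg of each group's alcohol-insoluble residue two one-hour boils in 250 µL water apiece, pool the liquid per sample, and spot 5 µg sugar. I'll use 2F4 with calcium, then LM18 for support, with alkali-treated controls. LM19 and LM20 would probably miss the change.

Neither result gives me a replacement rate. Existing enzyme might work faster in salted walls, but easier diffusion could contribute to the halos, and easier extraction could explain the blot, which covers just one fraction. I'll mark the wall rate as undetermined and won't approve identical pectin settings on the extract ratio.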